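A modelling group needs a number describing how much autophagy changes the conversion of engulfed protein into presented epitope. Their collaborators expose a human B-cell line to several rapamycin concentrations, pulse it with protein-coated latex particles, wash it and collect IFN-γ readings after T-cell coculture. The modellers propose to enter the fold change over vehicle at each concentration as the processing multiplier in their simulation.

First divide each particle fold change by the fold change for minimal peptide, measured alongside it at the same drug concentration. The reason follows from how the signal forms.

Below saturation, approximate the particle response as proportional to U × P × G, where U is uptake, P is processing and G is the coculture's general capacity to produce IFN-γ. Peptide bypasses U and P. Writing drug-to-vehicle ratios in lower case gives:

R(particle) = u × p × g

R(peptide) = g

D = ln R(particle) − ln R(peptide) = ln u + ln p

The proposed multiplier assumes that u and g equal one. Yet rapamycin, while inducing autophagy, can push g below one despite washing and apparently normal viability, uptake and surface MHC-I. Expect a net decline, which the simulation would wrongly assign to processing.

Cancelling g requires equal scaling in both arms, so titrate them to comparable, subsaturating outputs. Estimate D and its confidence interval across independent experiments. Use exp(D) as a provisional multiplier only if labelled-particle uptake is unchanged. Support for the decline is limited to a narrow system, so measure g locally. Linking p to autophagy also requires a second perturbation.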